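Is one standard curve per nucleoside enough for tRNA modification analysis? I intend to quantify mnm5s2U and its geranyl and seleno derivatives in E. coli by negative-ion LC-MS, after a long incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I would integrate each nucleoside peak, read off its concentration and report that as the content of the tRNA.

**Best answer:** You would be calling part of the content the whole. Even long digestion leaves a few percent of these nucleosides as dinucleotides, plus an unknown amount as unidentified +154 Da products. Your curves see neither, and little dinucleotide doesn't mean little loss.

Acquire a full scan and search the whole run for these ions, allowing ±0.2 initially for the middle column.

| Target | Free | +154 | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 302.082 | 456.1 | 608.107 |
| mnm5ges2U | 438.207 | 592.2 | 744.232 |
| mnm5se2U (selenium-80) | 350.026 | 504.0 | 656.051 |

Verify hits using isotope patterns, modified-base fragments and an enzyme-only blank. Your curves suffice if the extras are negligible.

Otherwise, try summing each area divided by its own response factor, labeling the result semiquantitative if you assume equal factors. Test that sum across enzyme doses and times, and check recovery from a known amount of modified oligonucleotide, validating another digestion if it is poor.

Until the extras are dismissed or accounted for, keep monitoring them and publish the uncorrected free values as "at least" amounts.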